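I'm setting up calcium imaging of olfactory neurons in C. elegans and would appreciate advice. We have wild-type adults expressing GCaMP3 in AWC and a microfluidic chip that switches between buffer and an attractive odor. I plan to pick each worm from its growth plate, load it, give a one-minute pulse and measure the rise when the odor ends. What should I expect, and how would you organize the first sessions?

Expect a roughly flat average with that plan. Recent feeding can effectively switch off AWC's response to odor removal, so add a period on a food-free plate before loading.

1. Find the waiting time with a pilot, since the required interval is unknown. Try 0, 15, 30, 60 and 120 minutes, with at least ten separate animals for each. Laboratories have had mixed results on this feeding effect, and your zero-minute group will check it locally.
2. Count from leaving the lawn to stimulation, including time in the chip.
3. Record buffer-only switches at each interval. Longer starvation can increase spontaneous activity, and even noise has a positive maximum.
4. Calculate ΔF/F₀ = (F − F₀)/F₀, where F₀ is the mean fluorescence in a fixed baseline window. Plot individual peaks after removal alongside the mean.
5. Adopt the shortest interval that reliably gives peaks above the buffer controls, and match it across groups.

Whenever traces are flat, image starved wild-type worms in the same session. If those respond, your indicator and odor delivery work.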